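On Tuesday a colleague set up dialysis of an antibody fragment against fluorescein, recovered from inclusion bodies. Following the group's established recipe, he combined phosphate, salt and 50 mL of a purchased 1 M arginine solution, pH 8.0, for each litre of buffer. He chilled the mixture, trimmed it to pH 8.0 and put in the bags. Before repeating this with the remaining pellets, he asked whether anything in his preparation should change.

Most people would mix all the components and set the pH last, and that is correct here. The habit causes trouble when arginine goes in as the free base, because weak phosphate then climbs to around pH 10, and adding acid can undo some of the protection against aggregation. His recipe, however, uses a stock that is already at pH 8.0. The mixture never became strongly alkaline, and his final trim simply set the intended condition. He should prepare the next batch the same way and run his normal binding check.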